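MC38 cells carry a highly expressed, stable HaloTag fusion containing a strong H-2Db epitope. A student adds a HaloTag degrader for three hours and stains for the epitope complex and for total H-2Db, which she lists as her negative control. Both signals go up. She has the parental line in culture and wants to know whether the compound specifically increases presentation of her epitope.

**Has her control failed?** Not necessarily. Peptides can limit surface class I, so a burst of one strong epitope may add H-2Db molecules. Evidence for this is narrow, so she must test it.

**What would show specificity?** She should stain H-2Kb, which should not bind this epitope, and treat parental cells too. A rise confined to H-2Db in fusion-expressing cells supports increased peptide supply.

**Should she divide by total H-2Db?** No, because that cancels part of the response. She should subtract stained parental background, calculate 100 × (1 − vehicle/treated) as the degrader-dependent percentage, and report totals separately.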